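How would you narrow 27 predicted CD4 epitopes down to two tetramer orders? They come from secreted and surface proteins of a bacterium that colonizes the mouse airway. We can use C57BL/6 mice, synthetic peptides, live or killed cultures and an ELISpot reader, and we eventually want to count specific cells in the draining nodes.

You need to detect cells for individual fragments of an organism that offers thousands. Immunizing with anything so complex probably divides the response too finely for many fragments to register. If you injected your cultures and recalled with the 27 peptides, you could therefore reject one that would make a good tetramer.

Let peptides do the priming, and use bacteria afterwards to test natural processing. Inject three pools of nine subcutaneously, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. On day 12, run an IFN-γ ELISpot on CD4 cells plus irradiated naive splenocytes, with separate wells for three-peptide subpools, titrated whole killed bacteria and no antigen. Resolve promising subpools in fresh mice. Order two candidates that outperform adjuvant-only mice on both peptide and bacterial recall, then validate the tetramers in colonized animals.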